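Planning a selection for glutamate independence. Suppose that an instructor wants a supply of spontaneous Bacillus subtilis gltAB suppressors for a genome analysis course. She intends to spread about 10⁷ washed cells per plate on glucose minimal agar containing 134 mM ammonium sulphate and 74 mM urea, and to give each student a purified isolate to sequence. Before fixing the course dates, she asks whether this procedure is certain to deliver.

She can expect it to deliver. For this organism and deletion, her medium is an established way to obtain suppressors. The conventional recipe, with 25 mM ammonium sulphate, yields none from the same number of cells in eight days. A urea supplement yields a handful, a roughly fivefold increase in ammonium yields substantially more, and the two together are the most productive. Whether the nitrogen allows the parent enough growth to generate mutants or helps newly arisen mutants become colonies remains unsettled, but the procedure works in either case.

No particular count is guaranteed, because mutations arise by chance, and the genotype must be suitable. The bypass runs through aspartase, so ansB must be intact. A second copy of the repressor gene ansR greatly reduces the yield even on this agar.

The procedure is as follows.

1. Confirm from the strain's records that it retains ansB and has a single ansR.
2. Prepare CGXII or supplemented C-Glc agar without glutamate. Each litre should contain a total of 17.7 g of ammonium sulphate and 4.44 g of urea. Sterilise the urea by filtration and add it to the cooled molten agar.
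3. Grow several independent cultures with glutamate available.
4. Wash the cells in glutamate-free medium and spread about 10⁷ on each plate.
5. Incubate at 37°C for eight days, keeping the agar from drying out.
6. Pick the colonies present by day three. These have derepressed aspartase, usually through inactivation of AnsR, and some also have a mutation in citG, which encodes fumarase.
7. Pick again at the end, since slower colonies can contain an ansB amplification.
8. Purify each isolate on the selection agar and freeze a stock.
9. Sequence the isolates alongside the parent, and examine coverage so that amplifications are not overlooked.

The instructor should keep her recipe and book the course, allowing eight days for selection plus time for purification and sequencing.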